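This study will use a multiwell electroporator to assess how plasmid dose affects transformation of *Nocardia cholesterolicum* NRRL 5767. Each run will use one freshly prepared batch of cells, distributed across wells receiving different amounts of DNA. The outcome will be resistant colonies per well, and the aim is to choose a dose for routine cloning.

All batches will be washed at room temperature, three times in water and once in 10% glycerol, then resuspended, iced and pulsed immediately. Ice-cold preparations of this strain give very few transformants, which could leave every dose near zero. Room-temperature preparations give many more, although no paired test has excluded contributions from other handling differences. Because counts in the tens are expected even with several micrograms, doses will extend into that range. We will disregard suspension appearance, include no-DNA wells, verify colonies by PCR and choose the dose by confirmed transformants.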